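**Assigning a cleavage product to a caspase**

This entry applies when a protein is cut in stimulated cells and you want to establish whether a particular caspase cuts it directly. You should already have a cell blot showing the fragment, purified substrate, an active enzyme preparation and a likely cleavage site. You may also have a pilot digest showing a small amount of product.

1. **Vary pH before dose.** Stressed cells can acidify, so a titration at pH 7.4 can understate cleavage even when all controls pass. Caspase-8, for instance, cuts gasdermin E weakly there and markedly better at 6.5.

2. **Prepare one buffer so that only pH differs.** Use 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to 7.4, 7.0 and 6.5 at 37 °C, and check that protein stocks do not shift them.

3. **Run paired digests.** At each pH, incubate 2 µM substrate with and without 100 nM enzyme, sampling at 0, 30 and 120 minutes. The blanks expose contaminating proteases.

4. **Verify the cut at pH 6.5.** A caspase inhibitor and a site mutation should each abolish it.

5. **Check specificity at both extremes.** Test your enzyme on a known substrate and an established protease on yours, to reveal general pH effects.

6. **Quantify on one gel.** Well below Km, kcat/Km ≈ −ln(1 − f)/(E × t), where f is fraction cleaved, E is active enzyme concentration and t is time. If every digest is weak, try more enzyme or dimer-stabilizing salts.

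7. **Return to cells.** Measure intracellular pH under your stimulus and match the assay to it. Deplete candidates separately, because sites can be shared. Caspase-8 and caspase-3 both cut gasdermin E at Asp270, and the former appears to bypass the latter after acidification.

8. **Shift cellular pH.** Oppose acidification with about 5 mM ammonium chloride, or add about 20 mM lactic acid with the stimulus. Hydrochloric acid should mimic lactic acid, while sodium lactate should not. Acid can also promote upstream activation, so only purified digests isolate cleavage.

9. **Report the pH with each conclusion.** The gasdermin E evidence is limited and lacks rate constants. It does not establish that caspase-8 equals caspase-3, that acid alone suffices or that other pairs benefit.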